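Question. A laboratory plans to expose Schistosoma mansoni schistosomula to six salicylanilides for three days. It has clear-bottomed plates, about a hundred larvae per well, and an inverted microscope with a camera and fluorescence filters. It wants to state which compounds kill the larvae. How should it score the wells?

Model answer. The claim concerns death, while the easiest observation, stillness, takes less to achieve. Undemanding signs flatter a treatment. A trace of additive can stop protein aggregates growing after thawing, yet rescue almost no protein, because prevention needs far more.

Likewise, a dose that stops these larvae might not kill them, creating false hits. That needs checking in schistosomes, but juvenile liver flukes can survive days of complete paralysis at roughly a thousand times a salicylanilide's motility IC50. Neither the depth nor the potency of immobilisation measures killing.

Report movement as motility inhibition. Then wash the same larvae and apply fluorescein diacetate and propidium iodide, validated on untreated and heat-killed schistosomula. Score green-only larvae as viable and red-only larvae as dead, and base killing claims on those counts.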